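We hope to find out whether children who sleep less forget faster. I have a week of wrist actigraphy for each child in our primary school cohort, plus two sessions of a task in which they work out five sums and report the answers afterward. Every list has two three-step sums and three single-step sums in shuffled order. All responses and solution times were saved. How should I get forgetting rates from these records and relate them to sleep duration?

First separate forgetting from the difficulty of remembering a multi-step answer. Such answers tend to be recalled worse in their own right, and your fixed mix gives them fewer long sums to wait through. Raw slopes will probably be too flat. If short sleepers pay a larger multi-step cost, they could even appear to forget more slowly.

Mark recall against the answer each child produced. Cross-tabulate position, own length and later long sums, keeping only delay contrasts that match on the first two. Then fit:

logit(P correct) = child intercept + categorical position + session + b × own sum long + d × subsequent solution seconds.

Drop b temporarily. A d that rises toward or past zero points to masking. Restore b and check consistency across positions and sessions.

Now add both sleep × own length and sleep × subsequent seconds, allowing slopes to vary by child. The second interaction addresses your question, although it combines time with interference.

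Your lists cannot also isolate the effect of preceding sums. In the next wave, draw each length independently, let the long-sum count vary, and counterbalance orders across sessions.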